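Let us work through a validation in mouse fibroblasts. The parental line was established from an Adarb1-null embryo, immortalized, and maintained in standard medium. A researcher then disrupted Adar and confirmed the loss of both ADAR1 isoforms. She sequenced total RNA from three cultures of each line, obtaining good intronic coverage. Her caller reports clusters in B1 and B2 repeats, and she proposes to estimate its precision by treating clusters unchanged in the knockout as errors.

Before approving a negative control, ask whether any enzyme in it could still make the signal. An ADAR1 knockout can mislead us when the cells retain ADAR2, which can sustain substantial repeat editing, particularly in introns. But these fibroblasts came from an Adarb1-null embryo, and Adarb1 is the gene for ADAR2. Removing ADAR1 took away their only active A-to-I editor of these repeats. Her proposal is sound, and she needs no further cell line.

She starts by combining the parental replicates and finding clusters, merging regions with the same mismatch type within 100 nucleotides. Five sites per cluster is a sensible initial requirement, although real solitary sites will be missed and must be examined separately. If strand is ignored, she counts T-to-C along with A-to-G. She puts C-to-T and G-to-A through the same procedure to track noise.

She then measures E, which is G divided by A plus G at reference adenosines, over identical regions in both lines. Regions with too few reads are set aside. A cluster passes when 1 − E(knockout)/E(parental) is 0.85 or higher. A cluster that stays about the same is false, just as she proposed, and a partial decrease is ambiguous. She tunes her filters until the control transitions account for no more than a few percent of retained clusters.

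Her precision among resolved clusters is the number passing divided by the number passing or false. She reports the ambiguous and unevaluable counts beside it, and she can attribute the accepted editing to ADAR1.

Findings on what survives knockouts are not uniform across laboratories, so finish as you should with your own data, by calling clusters directly in the knockout. Editing-type transitions should be about as scarce as the controls. This check is useful because the passing clusters were selected for losing their signal and cannot independently demonstrate a clean background.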